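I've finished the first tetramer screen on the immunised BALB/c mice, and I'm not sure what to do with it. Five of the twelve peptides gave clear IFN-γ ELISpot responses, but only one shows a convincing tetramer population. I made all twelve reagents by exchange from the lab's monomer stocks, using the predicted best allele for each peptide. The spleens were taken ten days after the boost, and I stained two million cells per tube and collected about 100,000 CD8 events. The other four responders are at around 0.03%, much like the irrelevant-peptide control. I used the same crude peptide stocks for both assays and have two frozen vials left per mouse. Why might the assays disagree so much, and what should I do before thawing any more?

My best bet is that those four responses aren't directed at the peptide and allele combinations in your tetramers. ELISpot on whole splenocytes detects presentation by Kd, Dd, Ld or class II, including trimmed peptides and contaminants in crude stocks.

Before thawing, work through these:

- Revisit restriction and peptide length. The cells may be CD4s, or CD8s using another allele or a shorter epitope.
- Verify each exchange by thermal shift or a conformation-sensitive ELISA, against a no-peptide control. Your one success doesn't validate the others, especially on different alleles. If any were made from empty Dd/TAPBPR complexes, which load slowly, check for leftover TAPBPR on a gel of the washed tetramer and reload overnight at 4 °C if it's there.
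- Check the peptides by LC-MS and reorder the four at over 95% purity, since impurities can stimulate cells or compete for loading.
- Compare spot counts with your background. If CD8s are 10% of splenocytes, 0.03% equals 30 cells per million, so responses near that could be hidden, but hundreds of spots should be visible.

Then thaw one vial from a strong responder for intracellular IFN-γ staining with CD4 and CD8, using pure peptide at 1 to 2 µg/mL for five hours with brefeldin A. For confirmed CD8 responses, map restriction with single-allele presenting cells. Restain with validated tetramers in two colours after 50 nM dasatinib for 30 minutes at 37 °C, which helps reveal low-affinity cells. If they remain too rare, expand the second vial with peptide and IL-2 for a week.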